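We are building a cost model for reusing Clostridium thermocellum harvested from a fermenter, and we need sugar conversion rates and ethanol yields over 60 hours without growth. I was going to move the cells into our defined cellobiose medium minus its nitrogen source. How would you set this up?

Retain the urea, because without nitrogen, conversion stalls after about a day with roughly half the cellobiose untouched. Make sulfur limiting by dropping sodium sulfate, exchanging other bulk sulfates for chlorides and reducing cysteine tenfold to 0.01 g/L. Wash the cells anaerobically, let them double about once, and measure from the OD plateau. Base yields and rates on moles of cellobiose consumed minus half the moles of glucose released. Give your model separate rates for successive intervals, since they decline, especially at 55 °C. Evidence is limited, so verify that activity lasts 60 hours.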